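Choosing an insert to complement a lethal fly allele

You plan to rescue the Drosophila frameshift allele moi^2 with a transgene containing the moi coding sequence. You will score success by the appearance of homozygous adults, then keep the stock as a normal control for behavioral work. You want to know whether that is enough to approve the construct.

Expect moi alone to rescue the lethality, but test further before calling the stock normal. The moi transcript also encodes dTgs1. Another allele, moi^1, lowers that protein, leaving movement and wing defects after moi is replaced. Nobody has established whether moi^2 does likewise.

To find out, rear rescued animals beside matched controls. With genotypes coded, count third instar contractions per minute on 1% agarose, using 10 to 12 larvae per genotype and ten readings each. Inspect every adult for wing expansion and ptilinum retraction before culling. If you can obtain anti-dTgs1 serum, blot larval brains, normalize the roughly 60 kDa band to actin and express it relative to controls.

Normal results mean that you can keep the moi-only stock. If you find a deficit, try the tubulin-driven moi-dTgs1 genomic fragment with both genes functional, and switch to it if the deficit is corrected. If it is not, investigate background, insertion site and expression. When testing is impractical, order the intact two-gene construct at the outset.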